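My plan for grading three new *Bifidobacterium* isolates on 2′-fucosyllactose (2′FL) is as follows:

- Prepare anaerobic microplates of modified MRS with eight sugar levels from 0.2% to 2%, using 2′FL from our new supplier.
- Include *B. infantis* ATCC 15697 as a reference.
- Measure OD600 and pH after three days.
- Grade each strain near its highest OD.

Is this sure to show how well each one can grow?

This is the right design, though it cannot guarantee a particular curve. It protects you from a real error: final OD can fall as sugar rises. ATCC 15697 does best at 0.4–0.8% 2′FL, and a test confined to 2% misses nearly half its attainable OD. That behaviour is established with BASF sugar in anaerobic microplates, in modified MRS without acetate or Tween 80. Your isolates and supplier could give another optimum or no decline, which is a good reason to keep all eight levels.

I would spell out the procedure this way.

1. Use 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% (w/v). Keep the close spacing below 1%. The reference reads even lower at 0.2% than at 2%, so the extremes alone would hide its peak.
2. Make up differences in sugar stock volume with water, so that every well gets the same strength of medium. Add blanks and inoculated sugar-free controls.
3. Inoculate replicate wells equally, incubate for 72 hours, and resuspend before reading.
4. Plot blank-corrected OD against concentration separately for each strain. If a curve is still climbing at 2%, describe that value as the highest within the tested range.
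5. Where OD falls at high sugar, compare pH with that at the peak. If those wells are no more acidic, acid alone is an unlikely explanation. If they are more acidic, rerun with extra buffer to see whether it helps. The reference's decline is unexplained, but probably isn't simple acid or product buildup.
6. If you want to describe a gap as biomass, confirm it by dry mass or cell counts, because clumps and cell size also alter turbidity.

With those details added, run the plan, grade each strain near its own maximum, and quote the concentration with every OD.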